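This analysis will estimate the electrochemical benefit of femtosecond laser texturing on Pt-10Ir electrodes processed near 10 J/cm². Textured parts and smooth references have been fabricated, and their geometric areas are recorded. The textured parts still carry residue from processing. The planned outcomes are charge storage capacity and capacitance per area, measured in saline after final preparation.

We will clean with CO₂ snow, aimed about 30° to the stage. Ethanol sonication would bias both outcomes downward, since one minute can remove 5–10 µm pieces of texture without obvious damage. Snow offers similar stability and spares more performance, but still dislodges pieces up to 2–4 µm. Because those sizes are thinly documented, we will measure losses at identical sites imaged before and after cleaning, and use the mildest spray that clears nanoparticles. Outcomes will be compared only among surfaces that change much less during cycling than uncleaned controls.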